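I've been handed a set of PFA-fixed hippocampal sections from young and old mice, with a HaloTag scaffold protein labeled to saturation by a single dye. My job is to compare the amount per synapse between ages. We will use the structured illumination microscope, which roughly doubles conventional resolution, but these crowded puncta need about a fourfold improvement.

I need only another factor of two, which expansion can supply. My reflex would be to soften with hot SDS, but what holds the dye in place? Only its protein does. Denaturing or digesting that protein could release signal, whichever microscope I use, and I might read the loss as less scaffold.

So I'll keep the tissue intact. I'll anchor lightly, using 0.033 mg/ml acryloyl-X for an hour. Next come 30 minutes of shaking on ice in PBS with acrylamide (2.7 M), sodium acrylate (0.2 M), bis-acrylamide (0.2 mg/ml), APS and TEMED (2 mg/ml each) and 4-hydroxy-TEMPO (20 µg/ml). After an hour at 37°C, the trimmed gels get three hour-long baths of pure water.

Will water overshoot? It shouldn't, since unsoftened brain in this formulation settles near twofold. PBS would leave me short.

Not every lab gets undamaged tissue in water, so I'll pilot one section per age, measuring landmarks, looking for fissures and comparing background-subtracted totals over matching regions. Eightfold dimmer voxels would simply reflect the added volume.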